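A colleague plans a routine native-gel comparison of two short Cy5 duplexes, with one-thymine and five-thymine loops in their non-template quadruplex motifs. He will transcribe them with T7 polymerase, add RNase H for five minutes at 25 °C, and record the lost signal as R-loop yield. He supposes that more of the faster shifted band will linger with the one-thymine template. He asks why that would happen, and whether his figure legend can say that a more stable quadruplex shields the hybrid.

His expectation is right, but the explanation is unproven. Under these mild conditions, the faster R-loop survives in part, and increasingly so with shorter loops. Quadruplex stability is a plausible reason. However, trimming the loops also shortens the hybrid and raises its G content, and his design cannot separate those effects. Nor does a lingering band demonstrate an intact hybrid.

The larger flaw is his yield calculation, which would shortchange the one-thymine template. He should confirm both bands by replacing GTP with 1 mM ITP, which prevents the pair, or 1 mM 7-deaza-GTP, which suppresses the slower, adding 4 mM GMP to each. Folded, untranscribed DNA will show which signal to exclude as quadruplex alone.

Because the picture differs across laboratories, he should also check his own digest against 15 to 30 minutes at 37 °C, which can clear both species. Unless his chosen digest does so, he should report both bands as a percentage of total DNA in the undigested lane. The legend should describe any survival without assigning a cause.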